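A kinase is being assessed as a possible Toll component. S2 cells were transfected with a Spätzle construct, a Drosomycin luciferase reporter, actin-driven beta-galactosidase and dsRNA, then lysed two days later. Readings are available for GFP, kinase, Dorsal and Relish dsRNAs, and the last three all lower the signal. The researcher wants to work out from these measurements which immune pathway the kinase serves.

Luciferase reflects promoter activity multiplied by transfection yield, and beta-galactosidase estimates that yield. Their ratio R therefore tracks the promoter, and 100 × R(knockdown) / R(induced GFP) gives percent activity. Uninduced GFP wells define complete loss.

A knockdown lowers this value whenever its target is needed anywhere between stimulus and promoter. It can thus distinguish two pathways only if just one needs it. Relish fails that condition: it serves Imd signalling, but Spätzle-induced Drosomycin activity in S2 cells also requires it, together with Dorsal. Cooperation at the promoter is one possible, unproven explanation. Relish consequently cannot be a negative control for Toll.

The upstream adaptors do meet the condition, so repeat the assay with MyD88 and Imd dsRNAs. Validate the Imd dsRNA against an Attacin A reporter given heat-killed E. coli for four hours. If only MyD88 knockdown removes Spätzle induction, the kinase is supporting a Toll response. If Imd knockdown also reduces it, investigate unintended Imd stimulation. Not all labs see the same dependencies, so recheck Dorsal and Relish on that plate.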